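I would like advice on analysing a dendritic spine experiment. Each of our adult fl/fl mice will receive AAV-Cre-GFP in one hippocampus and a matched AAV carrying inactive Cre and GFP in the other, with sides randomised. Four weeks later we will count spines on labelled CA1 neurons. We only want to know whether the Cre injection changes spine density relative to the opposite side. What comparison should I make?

Most people would start with a paired comparison of hemispheres, and that is right here. A floxed allele can be defective before recombination, which misleads you when mutants carry two floxed copies and controls carry only one. That design needs Cre-negative homozygotes. Your two hemispheres share the same fl/fl genotype, however, so any fault in the allele is already on the control side, and you are asking only what the injection adds.

Count blind to treatment and average the neurons within each hemisphere. Then run the paired test, with the mouse as the unit.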